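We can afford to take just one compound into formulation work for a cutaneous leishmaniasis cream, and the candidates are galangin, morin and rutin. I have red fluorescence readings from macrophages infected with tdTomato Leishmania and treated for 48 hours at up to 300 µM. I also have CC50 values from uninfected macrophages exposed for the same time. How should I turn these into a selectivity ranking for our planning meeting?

Red signal from flavonol-treated macrophages can come from the compound as well as the parasite. Aglycones such as galangin and morin can contribute at tens of micromolar, and neither washes nor blanks reliably remove their share. This inflates the IC50 and shrinks CC50/IC50. The glycoside rutin appears less affected, so it could win your ranking just by being dimmer.

Hold the decision until you have counted IC50s for both aglycones. Repeat the exposure on chamber slides, fix and stain with Giemsa, and examine 200–500 macrophages from each culture. Express infection as percentage infected × mean amastigotes per infected macrophage, convert it to 100 × (1 − treated/vehicle), and fit against concentration.

Rutin can keep a fluorescence IC50 if its clean doses bracket 50% inhibition. A dose is clean when washed, treated, uninfected cells stay within vehicle variation and infected wells show no dose-related rise. Otherwise, count rutin too.

Then rank by CC50/IC50. A ratio near or below 1 may simply reflect injured host cells, so be prepared for none of the three to deserve formulation.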